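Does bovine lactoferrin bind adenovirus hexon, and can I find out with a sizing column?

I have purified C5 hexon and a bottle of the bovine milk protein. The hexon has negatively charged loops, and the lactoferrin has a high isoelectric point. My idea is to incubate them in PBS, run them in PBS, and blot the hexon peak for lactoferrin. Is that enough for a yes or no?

A negative in PBS wouldn't settle it, because salt weakens charge-driven binding. Human lactoferrin stays with this hexon at 5 mM NaCl and largely comes off at 10 mM.

Alongside PBS, try 20 mM HEPES, 5 mM NaCl, pH 7.2, avoiding phosphate because it adds too much ionic strength. Dialyze both proteins, mix with twofold molar excess lactoferrin, and leave for five minutes on ice. If nothing precipitates, run on Superose 6 Increase in that buffer. Include each protein alone. Score co-elution on SDS-PAGE, never a missing peak, since free lactoferrin sticks to the resin at low salt. Check a high-salt wash for it, then re-equilibrate.

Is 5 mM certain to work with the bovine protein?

No. It is established for the human protein with C5 hexon, which is why you compare buffers. If both give co-elution, keep PBS. If neither does, test binding in solution. If only 5 mM does, raise NaCl in small steps, work below the limit, and confirm without resin at low salt. Report that as low-salt binding, without claiming physiological relevance.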